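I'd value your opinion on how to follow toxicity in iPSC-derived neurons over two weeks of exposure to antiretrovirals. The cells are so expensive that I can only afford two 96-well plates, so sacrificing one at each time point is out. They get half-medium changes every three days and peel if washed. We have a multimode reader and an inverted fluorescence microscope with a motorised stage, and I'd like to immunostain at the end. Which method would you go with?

I'd measure LDH in the medium you already remove at each feed, and pair it with phase-contrast imaging of saved stage positions. Neither costs cells or needs a wash, and imaging catches neurite damage that precedes death.

Use a luminescent assay such as LDH-Glo, which needs only 2 to 5 µL. Dilute samples in its storage buffer and freeze them to run together, since LDH keeps poorly frozen in plain medium. Take a baseline before dosing, and include vehicle, medium blanks, a toxic control such as rotenone, and a few wells lysed with Triton for maximum release. Half changes leave some LDH behind, so compare with vehicle at each time point rather than summing readings. Use four to six wells per condition and fill the edges with PBS.

If neurites are hard to trace, sparse GFP labelling helps, at the cost of a transduction. I'd avoid repeated resazurin or Hoechst, which can themselves be toxic. For nucleoside analogues, lactate in the same spent medium can flag mitochondrial stress.

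On day 14, add an equal volume of 8% paraformaldehyde directly to the medium for 15 to 20 minutes, then use partial exchanges throughout, never emptying the wells. Stain for MAP2, beta III tubulin and nuclei. If possible, run the plates from separate thaws so the second is a real repeat.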